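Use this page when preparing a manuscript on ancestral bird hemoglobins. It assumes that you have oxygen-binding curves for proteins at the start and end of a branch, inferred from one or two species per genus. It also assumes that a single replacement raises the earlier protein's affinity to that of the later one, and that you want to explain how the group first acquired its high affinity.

1. Fill in each genus with all usable sequences, especially early-diverging species, and add close outgroups. This matters most, because separate gains in a few representatives can be reconstructed as one ancestral replacement. Binding curves cannot expose that mistake.

2. Infer the phylogeny and both proteins again. Their differences may change even when their affinities do not.

3. Check each candidate's posterior probabilities at both nodes, and count its origins. Carriers confined to separate nested groups suggest later convergence.

4. Rerun with progressively larger subsets to see whether placement settles. Evidence from a single enzyme family cannot tell you how many birds are enough.

5. Look for intermediate residues wherever a codon needs multiple changes. Such distance calls for scrutiny but disproves nothing.

6. Measure the updated candidates, alone and combined, in the updated earlier protein. Repeat the strongest in another reconstruction, since effects can depend on background.

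7. Reserve "likely historical cause" for a replacement whose branch and effect both hold. Otherwise, report sufficiency in the tested protein, with timing subject to sampling.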